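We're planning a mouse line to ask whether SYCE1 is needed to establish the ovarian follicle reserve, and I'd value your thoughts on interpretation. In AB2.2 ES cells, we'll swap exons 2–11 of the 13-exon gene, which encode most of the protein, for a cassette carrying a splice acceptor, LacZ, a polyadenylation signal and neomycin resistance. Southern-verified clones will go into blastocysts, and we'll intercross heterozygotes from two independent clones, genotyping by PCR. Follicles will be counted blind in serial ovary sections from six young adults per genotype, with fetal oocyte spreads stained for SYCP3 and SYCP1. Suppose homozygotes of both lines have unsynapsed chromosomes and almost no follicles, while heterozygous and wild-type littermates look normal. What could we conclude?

I first ask whether this allele could still make useful protein. The splice acceptor and polyadenylation signal should capture transcripts from exon 1, but a transcript from the neomycin gene could conceivably splice into exons 12 and 13. Even if translated, it would encode only a small terminal piece, because the sequence for most of SYCE1 is physically gone. Residual function would also tend to soften the phenotype, so it could not explain away a severe one. A toxic fragment would probably show some effect in heterozygotes, and they look normal. I therefore see little reason to doubt that this is a functional null.

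Could something other than SYCE1 loss be responsible? Two independent clones make an incidental mutation acquired during targeting very unlikely. They do share the cassette and flanking 129 DNA, but an effect on a neighbouring gene would have to reproduce precisely the synapsis failure expected from losing a central element protein. That is a remote coincidence.

Finally, I consider whether follicles formed and were then lost, since the counts come from young adults. The fetal spreads place the defect before follicle assembly, and oocytes with extensive asynapsis and unrepaired breaks are normally eliminated around birth or soon afterwards. A normal reserve followed by later depletion is therefore much less likely, although some follicles might form briefly.

I would conclude that SYCE1 is required for chromosome synapsis in oocytes and for establishing a normal follicle reserve, with one copy sufficient by these measures. The likeliest explanation is early elimination of meiotically defective oocytes, which needs no separate role for SYCE1 in building follicles. Counts at birth and during the first postnatal week would show exactly when the loss occurs.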